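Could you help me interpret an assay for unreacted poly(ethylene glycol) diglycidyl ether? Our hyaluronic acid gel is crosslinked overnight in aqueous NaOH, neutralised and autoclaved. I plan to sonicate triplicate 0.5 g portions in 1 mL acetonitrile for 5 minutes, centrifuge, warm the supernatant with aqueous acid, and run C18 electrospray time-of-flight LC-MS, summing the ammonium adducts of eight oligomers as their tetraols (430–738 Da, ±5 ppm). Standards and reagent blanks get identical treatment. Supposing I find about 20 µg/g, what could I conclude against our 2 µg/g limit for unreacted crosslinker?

Let's follow the crosslinker. Overnight in NaOH, some epoxides react with hyaluronic acid while others hydrolyse, and autoclaving opens more. Any molecule hydrolysed at both ends is already a tetraol. We extract that alongside surviving diepoxide and half-hydrolysed monoepoxide, then our acid step turns all three into the same compounds. Neither retention time nor accurate mass can distinguish them, and the standards and blanks will still look fine.

Could that change the decision? We would need over 90% of the 20 µg/g to be previously hydrolysed material for the gel to pass. After overnight alkali and autoclaving, that is quite likely. Incomplete extraction could bias us the other way, since acetonitrile collapses the gel, so we cannot even call this an upper bound without checking recovery.

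We can conclude that we recovered about 20 µg/g of crosslinker-derived material, probably mostly pre-existing tetraol. That establishes neither failure nor compliance with the 2 µg/g limit. We should omit the acid and measure intact diepoxide ammonium adducts, 36 Da below the corresponding tetraols, against unhydrolysed standards. We should also track monoepoxides separately, since they remain reactive, and verify recovery from gel spiked near 2 µg/g.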